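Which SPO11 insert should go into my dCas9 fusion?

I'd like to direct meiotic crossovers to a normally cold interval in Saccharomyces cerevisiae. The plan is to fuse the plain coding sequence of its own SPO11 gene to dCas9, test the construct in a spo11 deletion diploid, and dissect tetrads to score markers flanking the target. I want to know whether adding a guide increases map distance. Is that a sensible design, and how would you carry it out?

Yes, use the plain coding sequence. Insert choice is a concern in Kitaake rice, where dCas9-SPO11-1 under the maize ubiquitin promoter rescues the sterile mutant when made from genomic DNA but not from cDNA. The cause is unproven and results vary among labs, so rice workers should start with the genomic version and check rescue themselves.

Your gene is S. cerevisiae SPO11, which has no introns. Its cDNA and genomic coding sequences are identical, so either template gives you the same construct, whatever explains the rice result.

1. Amplify the SPO11 open reading frame, join it in frame to dCas9 with a linker and a nuclear localization signal, and use a promoter active in meiosis. Sequence the finished cassette.

2. Introduce it into a diploid lacking both SPO11 copies and heterozygous for your flanking markers. Prepare versions with and without the guide, along with a wild-type strain and a deletion strain expressing dCas9 alone.

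3. Sporulate them in parallel and measure spore viability. Without Spo11 function, yeast can form spores, but very few survive, so counting asci is not enough.

4. Check meiotic extracts for full-length fusion protein. Restored viability alone cannot show whether the intact fusion or released Spo11 is doing the work.

5. Dissect tetrads from independent transformants. Classify those with four viable spores and normal marker segregation as parental ditype, nonparental ditype (NPD) or tetratype (TT). Expect to need hundreds per strain, and more if the interval is very cold.

6. Calculate map distance in centimorgans as 100 × (TT/2 + 3 × NPD)/total scored tetrads. Compare the guided strain with the no-guide and wild-type strains, and give confidence intervals. This comparison is what tells you whether targeting increases crossovers.

Go ahead and clone the ordinary open reading frame as you planned.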